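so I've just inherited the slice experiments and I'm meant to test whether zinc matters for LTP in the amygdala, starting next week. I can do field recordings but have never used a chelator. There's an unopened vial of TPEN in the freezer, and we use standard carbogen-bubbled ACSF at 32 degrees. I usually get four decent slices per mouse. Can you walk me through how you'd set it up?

I'd compare LTP in vehicle, TPEN and a copper chelator at cortical inputs to the lateral amygdala, stimulating the external capsule. In oxygenated solution, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Premixing with zinc blocks that too, so rescue can't identify the metal.

1. Make 20 mM TPEN in DMSO (8.5 mg/mL) and freeze aliquots. Dilute fresh in ACSF, with 0.1% DMSO in every condition. Order PSP-2, a cell-permeant Cu(I)-selective chelator.
2. Spend the first few mice establishing reliable control LTP. Try four one-second, 100 Hz trains, 20 seconds apart. Avoid picrotoxin initially, since zinc may act by restraining inhibition.
3. Pilot TPEN from 0.5 to 20 µM and both PSP-2 forms below up to 10 µM, without induction, to reveal baseline effects and toxicity.
4. Randomize each mouse's slices to vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). Use spares for TPEN premixed with equimolar zinc sulfate.
5. Record 20 stable minutes at half-maximal response, apply drug for 30 minutes before induction and 10 afterward, and follow for an hour.
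6. Compare amplitudes over the final ten minutes, blinded. Budget eight to ten mice, treating the mouse as your replicate.

TPEN washes out poorly, so never reuse slices, and flush the tubing thoroughly. Confirm early with NBQX that your response is synaptic, because amygdala fields are hard to interpret by shape.

If nothing changes, try 50 to 100 µM TPEN, watching slice health. If PSP-2 mimics TPEN and its loaded form doesn't, copper is implicated. If only TPEN works, confirm by ICP-MS that PSP-2 lowered copper, then test zinc with 100 µM ZX1, a fast extracellular chelator, since TPEN also binds iron and manganese. Calcium EDTA is cheaper but can miss brief synaptic zinc transients.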